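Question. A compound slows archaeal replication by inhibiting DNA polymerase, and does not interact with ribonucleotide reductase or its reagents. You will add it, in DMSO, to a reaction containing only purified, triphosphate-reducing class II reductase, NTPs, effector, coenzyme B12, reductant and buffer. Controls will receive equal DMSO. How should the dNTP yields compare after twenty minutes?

Model answer. Solvent might affect the enzyme, but both reactions contain the same amount. More interesting is the pairing of a replication inhibitor with an active source of precursors. When a product is still made but is used more slowly, it can build up. In cells, such a compound might therefore raise some dNTPs, though observations conflict and all four would need checking there.

For this to happen, there must be consumption for the drug to reduce. These tubes contain neither DNA nor polymerase, so no dNTP is being incorporated even in the control. Production is equal too, since the compound leaves the reductase alone.

Expect the same yield in both, within experimental error, and compare the measured concentrations directly.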